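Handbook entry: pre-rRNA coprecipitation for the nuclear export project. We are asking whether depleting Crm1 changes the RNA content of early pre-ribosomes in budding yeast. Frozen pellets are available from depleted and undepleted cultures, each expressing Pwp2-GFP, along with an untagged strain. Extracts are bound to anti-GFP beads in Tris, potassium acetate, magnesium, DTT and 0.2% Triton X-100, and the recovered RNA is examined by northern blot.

1. Identify the bait before choosing the buffer. When Crm1 itself is pulled down, this Tris mixture can lose every pre-ribosome association, and a phosphate/NaCl buffer with EDTA, fluoride, vanadate and NP-40 is used instead. Here the beads capture Pwp2, an ordinary assembly factor, and no exportin contact needs to survive.
2. Keep the usual buffer for binding and washing. It works well for assembly factors, and its magnesium helps preserve the particles.
3. Bind equal A260 amounts of each cleared extract for two hours at 4°C with RNase inhibitor, then wash four times. Matched handling makes the cultures comparable.
4. Blot one fifth of the beads for Pwp2-GFP, because unequal bait recovery could be mistaken for a change in bound RNA.
5. Extract RNA from the remainder and run it beside the inputs, since depletion may alter precursor abundance.
6. Read the controls first. In undepleted cells, Pwp2 should enrich 35S and 23S over the untagged sample, but not 20S, 27S or 25S. Once that specificity is established, compare the depleted sample.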